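Something that works together with another signal will seem unimportant if your experiment leaves that signal out. Take pigment cells in a dish, separated from the skin cells that normally send them a hormone. An extract that boosts the hormone's message can leave their pigment genes untouched until you restore a little hormone.

Or take male rats whose spinal astrocytes, a kind of support cell, are activated with a drug. Dosed awake, they become hypersensitive to touch. Dosed under anesthesia, they may not, probably because early sensory input is missing. Both tests seem to have removed an accomplice.

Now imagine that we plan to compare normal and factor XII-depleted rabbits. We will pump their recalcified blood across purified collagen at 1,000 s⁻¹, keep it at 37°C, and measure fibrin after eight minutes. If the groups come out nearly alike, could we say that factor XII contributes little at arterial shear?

Once again we have isolated one stimulus from its usual company, so anything cooperative may go unseen. In place of the hormone or the touch, we have omitted tissue factor. Both groups may barely clot, and we would risk dismissing a real contribution.

You might object that tissue factor bypasses factor XII. Yet in flowing human blood, immobilised tissue factor can enlarge the absolute loss of fibrin when factor XIIa is blocked. The evidence across labs is mixed, so we must test it in rabbits. Make collagen overlaid with tissue factor the principal surface. Unlike that trace of hormone, it acts on its own, so titrate from about 500 pM until normal blood lays down fibrin mainly between minutes four and eight. Then check whether the gap between groups exceeds the gap on collagen alone.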